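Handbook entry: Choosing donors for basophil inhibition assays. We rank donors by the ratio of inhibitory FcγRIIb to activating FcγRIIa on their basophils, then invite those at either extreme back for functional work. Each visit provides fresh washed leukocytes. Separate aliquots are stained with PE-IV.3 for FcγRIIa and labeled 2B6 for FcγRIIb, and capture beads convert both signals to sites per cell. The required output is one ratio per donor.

1. Pre-block every FcγRIIa tube with unlabeled aglycosylated 2B6 (N297Q), at 10 µg/mL for about 15 minutes. Saturating IV.3 otherwise reports IIa + f × IIb, where f is the fraction of IIb bound. This inflates the denominator most in donors with high ratios, compressing the differences you want.
2. Do this on ice in azide buffer, to keep receptor numbers stable. A validated Fc block, such as Human TruStain FcX, goes in beforehand but cannot prevent the cross-reaction.
3. Leave unlabeled 2B6 out of the FcγRIIb tubes, where it would hide the target.
4. Without washing, add saturating detection antibody and gating antibodies for about 20 minutes, then wash cold. Diluting IV.3 would undercount IIa.
5. Fit log capacity against log fluorescence for beads stained with each antibody. Convert the signals, subtract converted fluorescence-minus-one backgrounds, and divide IIb by IIa. Report a ratio of binding sites, since binding can be bivalent.
6. Include an unblocked comparison, because other labs report mixed results. Blocking should bring B cells near background and spare monocytes. If B cells stay positive, increase 2B6.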